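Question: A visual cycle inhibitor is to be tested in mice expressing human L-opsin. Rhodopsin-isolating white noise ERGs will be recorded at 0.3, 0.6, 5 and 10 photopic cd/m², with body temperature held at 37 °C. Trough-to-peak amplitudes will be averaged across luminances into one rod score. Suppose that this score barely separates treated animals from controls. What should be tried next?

Model answer: Cooling under anaesthesia often blurs ERG comparisons, but temperature is controlled here. The weaker assumption is that measurements pooled across conditions all describe the same component. An overturned waveform still has troughs and peaks, so it can enter an average unnoticed.

Half of this score comes from brighter backgrounds. If those supply a different signal, they could dilute a real rod effect and make the inhibitor seem inactive.

At roughly 2.5 to 10 cd/m², rhodopsin modulation in these mice can evoke an inverted cone-like response approaching the directly driven one in size. This is not found consistently across laboratories, so test for it. Obtain duplicate rhodopsin and L-opsin responses and a steady-background noise record at each level. Before measuring peaks, correlate each rhodopsin trace that exceeds noise with the dimmest rod trace and the negated L-opsin trace. Use signed correlation, as r² conceals reversal. Compare treatments at rod-shaped levels only, and present inverted levels separately.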